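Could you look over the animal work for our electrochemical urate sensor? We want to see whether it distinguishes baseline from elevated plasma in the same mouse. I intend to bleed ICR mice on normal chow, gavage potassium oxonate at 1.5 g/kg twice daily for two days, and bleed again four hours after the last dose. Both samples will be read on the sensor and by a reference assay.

Oxonate by itself is the natural first choice, but on that schedule your mice should not be expected to supply an elevated sample. It gives no detectable four-hour plasma increase in chow-fed ICR animals, so even a good sensor would have nothing to distinguish.

One practical change is to suspend inosine and oxonate together in saline just before dosing, and deliver 1.5 g/kg of each in 5 mL/kg. Leave the timetable as it is. Plasma should reach something like 120 µM. For a person that is barely within normal, so use spiked plasma to cover the hyperuricemic range. Include mice given saline, only oxonate and only inosine, and read them by both methods.

Try a small batch first, using the reference assay, since the response to oxonate isn't consistent between laboratories. Regimens differ too: Kunming mice dosed orally for a week do develop higher serum urate, along with kidney damage. If your oxonate-only mice exceed saline by the margin you need, keep the simpler treatment. Otherwise, generate your elevated samples with both compounds.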